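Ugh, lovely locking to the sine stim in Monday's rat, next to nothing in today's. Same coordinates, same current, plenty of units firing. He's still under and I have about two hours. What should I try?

My best bet is that less current is reaching the brain, through either a poor contact or a shunt. Compare the raw stimulus artifact with Monday's at the same frequency and gain, and look at the compliance light. If you can, measure the current across a 1 kΩ series resistor with a battery-powered scope (100 µA gives 100 mV).

If the current is low or clipped, check the isolator's battery, range and leads, then clean and re-gel both electrodes, including the return. If the current is right but the artifact is small, suspect saline or blood bridging the electrodes, and dry the skull between them. Give this fifteen minutes.

If the artifact matches Monday's, look at anesthetic depth next, since strong slow waves and bursting can swamp weak locking. Compare the LFP, breathing and time since the last dose, and get him to 37 °C. If he's too deep, ease off gradually, keeping the toe pinch reflex absent. Meanwhile, check that your analysis uses today's stimulus channel and frequency, because a small mismatch flattens the histograms.

After that, suspect the site, as the same coordinates can land among different cells. Move in 100 to 200 µm steps, running a minute of Monday's best frequency at each, and try a second track if needed. On a well-isolated unit, try 1.5 and 2 times the current, within your protocol's limits. Locking that appears there suggests a weaker field or less sensitive cells today.

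If you have nothing with thirty minutes left, record a clean current series with baselines, mark the site and save the brain for histology. Afterwards, check that Monday's spikes kept their shape across stimulus phases, since artifact can produce lovely locking too.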